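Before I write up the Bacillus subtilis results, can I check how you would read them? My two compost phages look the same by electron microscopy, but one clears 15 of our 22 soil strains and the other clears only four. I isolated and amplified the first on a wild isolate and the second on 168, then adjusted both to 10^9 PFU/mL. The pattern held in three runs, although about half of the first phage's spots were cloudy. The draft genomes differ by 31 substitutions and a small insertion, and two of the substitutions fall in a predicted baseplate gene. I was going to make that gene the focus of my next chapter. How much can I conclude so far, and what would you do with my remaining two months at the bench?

You can conclude that the stocks clear different strains, but not yet that the baseplate gene is responsible. They were grown on different hosts, which alone can produce a gap this large, possibly through protective DNA methylation. The other mutations could also explain it. Cloudy spots may also reflect lysogeny or killing without replication, including by bacteriocins from the wild isolate.

1. In weeks one and two, grow both phages on both hosts, or failing that on one shared host. Match the titres and spot tenfold dilutions on all 22 strains. Score plating efficiency from individual plaques, and include uninfected culture filtrates as controls. A range that follows the latest host and reverts on passage back is non-genetic, while one that follows the phage is genetic. You may find some of each.
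2. Meanwhile, confirm the baseplate substitutions and insertion by Sanger sequencing, and check what the insertion encodes or disrupts.
3. In week three, measure adsorption on three or four discriminating strains, using stocks grown on the same host. Poor binding by the narrow phage supports your baseplate idea, whereas equal binding points to a later block.
4. Spend the remainder following the result. If binding differs, swap the baseplate alleles, or select and sequence broader-range mutants if engineering is slow. If the propagation host decides it, retest gradient-purified stocks to exclude soluble inhibitors, then compare their native DNA by nanopore or PacBio sequencing for methylation and contaminating prophages. Also sequence the wild isolate and look for restriction-modification systems, though a match with 168 would not exclude a host effect, since gene lists don't show activity.

For now, frame the chapter around what determines host range in two nearly identical phages, which works with either outcome.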